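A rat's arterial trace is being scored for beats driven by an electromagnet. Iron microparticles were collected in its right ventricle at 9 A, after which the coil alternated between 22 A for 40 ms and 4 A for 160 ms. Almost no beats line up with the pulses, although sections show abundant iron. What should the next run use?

Each paced pressure beat probably begins with particles striking the ventricular wall. A strike requires travel, travel requires prior loosening, and loosening requires time without a field. At 4 A the iron never comes free, which would explain both the full sections and the missing beats. A very brief shutoff would fail similarly.

It follows that the next run should use twice the collection current, 18 A, for 40 ms, then zero for 160 ms, accepting some washout. Because this mechanism is inferred, check by switching waveforms within one animal without reinjecting.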